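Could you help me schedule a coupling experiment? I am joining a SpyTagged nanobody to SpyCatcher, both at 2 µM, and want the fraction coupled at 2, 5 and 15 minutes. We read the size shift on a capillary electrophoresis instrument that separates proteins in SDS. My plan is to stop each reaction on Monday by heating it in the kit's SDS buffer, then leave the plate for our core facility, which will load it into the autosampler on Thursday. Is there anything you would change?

Those samples will wait three days with both unreacted partners still together. Coupling can apparently continue after heating in SDS, possibly because SpyCatcher refolds, so the peaks could overstate your timed values. Book the instrument first, and time each reaction so that you heat it and inject it immediately, avoiding an autosampler queue. The evidence is thin and comes from gels, so if waiting is unavoidable, split an incomplete reaction and compare immediate injection with the longest wait. Also store a mixture of separately denatured partners. Accept storage only if the aliquots agree and that mixture shows negligible conjugate.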